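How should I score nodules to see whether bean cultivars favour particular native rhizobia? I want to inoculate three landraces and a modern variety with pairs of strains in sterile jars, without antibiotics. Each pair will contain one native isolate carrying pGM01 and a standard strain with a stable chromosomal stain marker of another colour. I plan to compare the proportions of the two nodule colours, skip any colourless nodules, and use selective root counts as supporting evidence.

Don't skip the colourless nodules. Some native strains lose pGM01, and if yours shed it on roots, a favoured strain could look rejected. With only a stably marked competitor present, unstained nodules can be credited to the native isolate.

Grow each isolate alone for about 20 generations without antibiotic, plate nonselectively, and patch about 100 colonies onto antibiotic. For declining isolates, also patch colonies recovered nonselectively from singly inoculated roots. Trust counts when retention is nearly complete; otherwise regard them as minimums and try a validated chromosomal tag. Compare your cultivars with the unstained nodules included.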